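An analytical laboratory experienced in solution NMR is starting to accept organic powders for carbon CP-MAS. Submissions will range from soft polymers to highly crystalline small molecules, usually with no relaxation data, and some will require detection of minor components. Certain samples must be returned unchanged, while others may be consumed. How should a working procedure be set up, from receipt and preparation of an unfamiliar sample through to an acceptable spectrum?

Build the procedure around measuring proton relaxation for every sample.

1. Record hazards, required detection limit and permission to grind, dope, heat or consume.
2. Check the magic angle with KBr, referencing with adamantane and CP with glycine.
3. Pack returnable samples unground, normally in a 4 mm rotor. Spin near 10 kHz, slower or cooled for soft materials.
4. Measure proton T1 by saturation recovery, allowing for minutes in crystals. Recycle at 1.3 times T1, within probe duty limits.
5. If consumable crystals relax impractically slowly, try dry ball-milling a portion with 1.6 mol% anhydrous CuCl2 (30 Hz, 30 minutes) for paramagnetic relaxation. Not every form survives, so compare powder patterns, remeasure T1 and check component ratios independently.
6. Start with 2 ms ramped CP and 70 to 100 kHz decoupling. Use direct excitation for mobile polymers.
7. For minor components, optimize for their relaxation and verify detection with a spiked standard.
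8. Accept spectra at an agreed signal-to-noise ratio, typically 10 for the weakest relevant peak, with sidebands identified. Quantification requires calibration.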